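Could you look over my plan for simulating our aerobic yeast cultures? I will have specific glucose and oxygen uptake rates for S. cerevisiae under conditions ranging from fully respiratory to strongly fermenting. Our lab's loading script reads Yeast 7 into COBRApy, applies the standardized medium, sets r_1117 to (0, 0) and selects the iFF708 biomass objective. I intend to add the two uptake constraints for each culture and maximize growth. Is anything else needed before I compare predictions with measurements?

Your plan is complete. With that medium and objective, an unmodified Yeast 7 predicts too much growth when glucose uptake is high relative to oxygen uptake, even if you constrain both. The excess comes from a high-flux loop through a mitochondrial aspartate transport reaction, and your strongly fermenting cultures would be the ones at risk. But that reaction is r_1117, which your script closes on loading.

For each culture, start from the model that the script returns. Express both uptakes in mmol per gram dry weight per hour and apply them to the glucose and oxygen exchange reactions, remembering that uptake is conventionally a negative flux. Maximize biomass production, record the optimum, and plot it against measured growth.

Use the oxygen value for every culture, since glucose alone would make predicted growth linear in uptake and miss the bend as fermentation sets in. The script's transport bounds suit your whole range, including the respiratory end. Go ahead and add just the two uptake constraints.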